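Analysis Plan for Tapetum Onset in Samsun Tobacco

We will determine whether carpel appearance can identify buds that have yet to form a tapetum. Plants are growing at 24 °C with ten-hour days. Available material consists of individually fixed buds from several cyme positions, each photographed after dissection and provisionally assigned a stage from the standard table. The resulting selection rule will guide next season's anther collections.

Conventional staging would treat unfused carpels as evidence that the tapetum is absent, but closure is slow enough to span its appearance. Under short days, the inner tapetum can lead fusion by about two days. That estimate is thinly supported and may not transfer to Samsun, so we will establish the order locally.

Each bud will be sectioned and scored separately for carpel shape, fusion, inner tapetum and outer tapetum, with its provisional stage concealed. Tips retaining distinct epidermises will count as unfused. Pistils shorter than 3 mm will be measured in sections.

The primary analysis will plot each score against pistil length and identify the range over which each tapetal region appears. Buds whose organs imply different stages will remain in the analysis.

Any carpel appearance found both with and without an inner tapetum will be rejected as a selection rule. We will instead choose a pistil length cutoff below the earliest observed inner tapetum and verify it by sectioning fresh buds. The cutoff will apply only to this cultivar and these conditions.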